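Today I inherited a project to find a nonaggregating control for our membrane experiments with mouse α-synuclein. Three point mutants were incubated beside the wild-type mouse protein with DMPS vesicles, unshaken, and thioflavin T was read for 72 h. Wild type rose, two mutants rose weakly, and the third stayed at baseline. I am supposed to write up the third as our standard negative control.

Three quiet days cannot establish that it never aggregates. On DMPS, slow human variants can stall for 200–300 h before reaching 50 or more times the wild-type signal. Mouse timings may differ, so I need my own long pilot. I will record at least 400 h, allow 600 h, and let the slowest mutant's last transition set the duration. I will keep wild type below 1% of the detector range and check circular dichroism and electron microscopy throughout, even for flat wells. If nothing appears, I will write "not detected by 600 h."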